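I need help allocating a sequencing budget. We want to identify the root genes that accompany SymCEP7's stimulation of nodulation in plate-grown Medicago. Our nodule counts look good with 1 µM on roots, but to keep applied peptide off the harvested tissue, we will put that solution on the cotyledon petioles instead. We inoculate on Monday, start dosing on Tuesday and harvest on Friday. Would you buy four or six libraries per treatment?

Fix the treatment before buying either, because these libraries are unlikely to capture stimulation. On petioles, 1 µM suppresses and slows nodulation, so you could mislabel inhibition genes as promotion genes. A tenfold dilution only brings you to no detectable effect. Use 10 nM, the top of a promoting range that extends down to 10 pM. Start on Monday as well. Shoots do not need the two-day lead that roots do, but Tuesday probably misses the window, although timing evidence is thin. Pilot both start days and a dilution series against water, then sequence a condition that adds nodules.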